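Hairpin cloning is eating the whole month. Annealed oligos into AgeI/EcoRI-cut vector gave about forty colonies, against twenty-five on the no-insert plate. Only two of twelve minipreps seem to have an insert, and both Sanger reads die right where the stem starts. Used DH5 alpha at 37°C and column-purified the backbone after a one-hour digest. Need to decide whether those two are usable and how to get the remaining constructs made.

Those two may well be fine, since hairpins often stall Sanger reads, but don't use them unverified. Resequence from both sides with the facility's hairpin protocol (dGTP chemistry or betaine), or send for whole-plasmid nanopore sequencing.

For the rest, the background points to singly cut or uncut vector, or religated stuffer, which columns retain. Digest 3 µg for three hours and gel-purify. If background persists, test each enzyme separately. Dephosphorylate only if the oligos are phosphorylated.

Anneal by cooling slowly from 95°C, then ligate about 1 to 2 ng with 50 ng backbone. Use Stbl3 or NEB Stable at 30°C to limit recombination. Once colonies outnumber the control about tenfold, screen four per construct by PCR across the insert and sequence two positives.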